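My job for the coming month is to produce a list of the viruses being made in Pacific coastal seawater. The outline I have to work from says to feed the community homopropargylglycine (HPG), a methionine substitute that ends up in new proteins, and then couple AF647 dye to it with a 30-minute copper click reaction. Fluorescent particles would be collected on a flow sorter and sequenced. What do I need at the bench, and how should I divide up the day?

The day has to be built around the click reaction, because I should give it six hours. In Pacific coastal seawater, half an hour can leave newly made viruses indistinguishable from sorter noise, so my list could omit viruses that were in the tube all along. Six hours makes the particles in this water brighter and lowers the background, and their DNA can still be amplified and sequenced.

Here is the order of work.

1. I will incubate the water for five days with 10 µM HPG at its natural temperature and light cycle, alongside a bottle without HPG.
2. I will concentrate the particles on 100 kDa filters and wash them with phosphate-buffered saline filtered to 0.02 µm.
3. Early on labeling day, I will bubble argon through the buffers and reagents to remove oxygen. Each 250 µL reaction will contain 0.5 mM CuSO₄, 2.5 mM THPTA (a copper ligand), 25 mM aminoguanidine, 25 mM sodium ascorbate and 0.1 µM AF647-picolyl-azide, all added fresh.
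4. The tubes will stay closed in the dark at room temperature for six hours. That includes the untagged sample, since background changes with reaction time.
5. I will wash the reagents away and stain nucleic acids with SYBR Gold.
6. I will sort on AF647 against side scatter, taking my threshold from the untagged sample, and confirm both stains under the microscope. If resolution is poor, I can try a 0.2 µm filter, at the cost of most cells and many giant viruses.
7. I will lyse the sorted particles and copy their DNA by multiple displacement amplification for sequencing. Intact genomes would call for a separate damage check, but I only need identities.

These amounts and times work, even if better ones might exist. I will start the reactions at eight and reserve the sorter for late afternoon.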